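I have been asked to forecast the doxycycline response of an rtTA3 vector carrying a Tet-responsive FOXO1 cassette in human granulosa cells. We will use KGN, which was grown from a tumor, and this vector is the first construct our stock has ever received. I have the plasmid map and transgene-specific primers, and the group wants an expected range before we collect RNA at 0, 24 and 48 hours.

A quick forecast from the map would badly overstate induction if the host already made the Tet-Off activator tTA. That happens in HGrC1, whose immortalization system drives Tet-responsive promoters without doxycycline. Our cells, however, came from a tumor and were never engineered, so they have no source of tTA.

I will give the ordinary prediction of a low baseline and roughly 10- to 100-fold induction. At each harvest, I will subtract reference Ct from transgene Ct to get ΔCt, then report induction as 2^(untreated ΔCt − treated ΔCt).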